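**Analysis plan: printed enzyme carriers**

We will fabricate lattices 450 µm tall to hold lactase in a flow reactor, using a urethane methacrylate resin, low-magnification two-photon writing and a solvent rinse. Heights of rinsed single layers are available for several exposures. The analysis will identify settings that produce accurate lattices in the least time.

Layer spacing will be determined from rinsed, full-height blocks, because geometrically overlapping layers can still deform or detach. Single-layer height may overstate usable spacing roughly fivefold, although that factor is unverified for our material.

Under production conditions, we will sweep spacing down past one tenth of the single-layer estimate. Side images will provide shape and measured-to-design height ratio. We will accept the widest spacing consistently giving undamaged blocks with ratios near one. Failures will prompt closer spacing, as additional exposure is unlikely to restore integrity. Time savings will then come from faster scanning, confirmed on blocks.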